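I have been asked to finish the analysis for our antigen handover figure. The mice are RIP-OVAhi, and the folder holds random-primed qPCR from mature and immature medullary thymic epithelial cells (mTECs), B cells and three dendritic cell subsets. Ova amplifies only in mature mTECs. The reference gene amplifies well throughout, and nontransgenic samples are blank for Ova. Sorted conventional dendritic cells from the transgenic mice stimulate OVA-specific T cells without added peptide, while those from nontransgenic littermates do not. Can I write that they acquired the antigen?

The claim requires cells that present ovalbumin while lacking its message, so I need to decide whether this qPCR establishes the second condition.

When would it mislead me? Random primers copy both RNA strands, so a positive well can reflect antisense RNA that encodes no ovalbumin. That is a possible reason why RIP-mOVA, despite having the same promoter, gives signal across several presenting subsets. If my dendritic cells were positive, I would need separate reverse transcriptions for each strand before interpreting them.

They are negative, however, and that was measured in our own line with good cDNA and a working positive population. Copying both strands can add signal, but it would not explain a blank well. There is no unexpected product to assign to a strand, so extra reactions would only use up RNA.

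I will normalize to the reference gene as usual, plot expression relative to mature mTECs, and mark the other fractions as not detected. Alongside the T cell assay, this supports acquisition. I will word the conclusion for secreted ovalbumin, the form this line makes.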